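Skimming, I would have taken proline-stabilized gB, a herpes surface protein, for its native resting shape. It is actually an opened intermediate. The prolines are meant to prevent a straight helix in the spent form, but the resting form has that helix too, which is probably why both disappear. A change aimed at one thing can remove whatever shares its support.

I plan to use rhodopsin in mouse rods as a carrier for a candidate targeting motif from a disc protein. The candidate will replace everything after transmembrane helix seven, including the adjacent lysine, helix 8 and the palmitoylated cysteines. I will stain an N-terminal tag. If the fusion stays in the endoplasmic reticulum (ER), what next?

My cut is meant to erase an address, but it could take structural support with it, and I would see only the combined failure. The cut corresponds to the prolines, and a properly seated helix to the lost resting shape. The lysine probably anchors that helix, and without it even rhodopsin's own motif fails to get the flush truncation out. I could discard a good candidate.

So before trying longer tails, I'll restore the lysine with and without the candidate, keeping both flush versions for comparison. Lysine plus rhodopsin's own motif will be my positive control, with only partial rescue expected. I'll check ER exit by endoglycosidase H resistance. If it takes both lysine and candidate, the junction was probably hiding the candidate's activity.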